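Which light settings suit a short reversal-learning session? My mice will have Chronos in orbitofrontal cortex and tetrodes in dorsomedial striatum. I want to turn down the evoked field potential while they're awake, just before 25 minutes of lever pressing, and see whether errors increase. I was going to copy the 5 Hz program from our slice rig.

Replace that program with two five-minute runs of 60 Hz, spaced 14 minutes apart. This markedly shrinks the response in awake mice, while a lone 5 Hz or theta-burst session leaves it about where controls sit. Why those do so little remains open, as does whether the 60 Hz effect is synaptic.

Similar slice recipes do transfer in other circuits, and labs report mixed outcomes, so run a time-matched group that gets nothing but test pulses. Move on to reversal learning when your stimulated mice stay clearly below that group for 30 minutes.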